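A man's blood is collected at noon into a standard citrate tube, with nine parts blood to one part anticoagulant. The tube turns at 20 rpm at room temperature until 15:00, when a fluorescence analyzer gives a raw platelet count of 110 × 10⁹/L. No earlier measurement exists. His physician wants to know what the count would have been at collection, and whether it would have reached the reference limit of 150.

The natural first attempt is to correct for dilution and assume a 15% loss, giving about 142. Following the platelets through the tube shows why this falls short.

Let N be the fresh count corrected for dilution. The anticoagulant reduces it to about N / 1.1. A fraction f then disappears into clumps, whose members even fluorescence cannot count separately. The reading is M = (N / 1.1) × (1 − f), so N = 1.1 × M / (1 − f).

The choice of f decides the answer. Over three hours, motionless citrate loses around 15%, whereas continuous gentle turning roughly doubles that to 30%. Thus N ≈ 121 / 0.70 ≈ 173, a probably normal count.

For magnesium sulfate, omit the 1.1 and take f as nearly zero upright but about a third after the same rotation. For EDTA, f stays near zero even with rotation.

Because f is only a typical value, established under few conditions, report the dilution-corrected 121 alongside the approximate estimate. Check it by counting a new specimen without delay.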